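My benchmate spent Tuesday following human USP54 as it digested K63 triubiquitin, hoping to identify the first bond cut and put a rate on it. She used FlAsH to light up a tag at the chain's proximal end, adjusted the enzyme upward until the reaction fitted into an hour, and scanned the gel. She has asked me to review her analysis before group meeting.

Reporting that rate could make USP54 look slower than it is. FlAsH impairs this enzyme, and raising the concentration masked the problem. She should rebuild the substrate with one C-terminal cysteine on the proximal ubiquitin and couple TAMRA–maleimide to it. Before adjusting enzyme again, she should run it alongside unlabeled trimer, each at 3 µM with 300 nM USP54, and compare Coomassie gels. If they agree, she can repeat the fluorescent time course. For the meeting, unlabeled chains can supply a rough rate, though they cannot identify the bond.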